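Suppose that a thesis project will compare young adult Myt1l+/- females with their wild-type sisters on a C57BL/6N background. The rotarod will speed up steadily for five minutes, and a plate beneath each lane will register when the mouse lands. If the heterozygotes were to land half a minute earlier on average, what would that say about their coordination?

The usual reading equates earlier falls with worse coordination, but it overlooks that fall time is a sum. Let R be the time to the first full turn spent clinging, and A the time afterward. Fall time is F = R + A, so the mean genotype gaps obey ΔA = ΔF − ΔR.

In these mice the gap lies mainly in A, which R misses and F cannot isolate. Therefore record R, F and rotation count through to a fall or 300 seconds, setting R = F without rotations. Report where the gap opens, then investigate weight, grip and beam walking before assigning a cause.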